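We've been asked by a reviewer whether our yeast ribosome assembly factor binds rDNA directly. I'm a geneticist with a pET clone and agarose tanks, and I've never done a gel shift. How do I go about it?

Purify the protein and run the shift in agarose, which works well in your existing tanks. Allow two to three weeks.

1. Express in BL21(DE3) with 0.2 mM IPTG overnight at 18 °C. Assuming a His tag, purify on nickel resin with a 1 M NaCl wash to reduce bound nucleic acids, then dialyse into 200 mM salt. Aim for an A260/A280 near 0.6.
2. Amplify 200 to 300 bp rDNA fragments, guided by any ChIP data, plus an unrelated control of similar length and GC content.
3. Mix 20 nM DNA with zero to 2 µM protein in 20 µl of 20 mM Tris pH 7.5, 100 mM KCl, 1 mM DTT, 0.1 mg/ml BSA and 5% glycerol. Incubate for 20 minutes at room temperature.
4. Load without dye, which often contains SDS, onto 1% agarose in cold 0.5× TBE. Run at 5 V/cm for an hour, then stain with SYBR Gold.
5. Repeat with rDNA and a distinguishably sized control in one tube to see which shifts first.

Include a protein-only lane to reveal contaminating nucleic acid, and try tRNA as a competitor, since RNA-binding assembly factors often stick to any DNA. Material in the wells suggests aggregation, so use less protein.

Leftover bacterial RNA can mask DNA binding, so before believing a weak or absent shift, compare RNase-treated and mock-treated protein, each with and without DNA. Include DNA with RNase alone, which can itself shift it. Check that the protein stays soluble and the RNA is gone (gel, plus A260/A280 after desalting). If not, try anion exchange instead.

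A preferential shift supports direct, selective binding. If nothing shifts, ChIP-qPCR can test association in cells, though not directness.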